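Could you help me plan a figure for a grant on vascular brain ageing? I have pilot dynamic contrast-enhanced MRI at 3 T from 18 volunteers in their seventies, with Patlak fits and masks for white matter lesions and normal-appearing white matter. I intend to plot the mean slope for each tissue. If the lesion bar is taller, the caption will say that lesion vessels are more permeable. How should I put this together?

The caption needs the biggest change. When leakage is slow relative to blood flow, the slope, PS, approximates permeability multiplied by vessel surface per tissue volume. A taller bar could mean leakier walls, more wall, or both.

Your fits also give an intercept, the fractional plasma volume vp, which often rises with PS in older brains. It cannot stand in for surface, because wider vessels hold more plasma per unit of wall, and lesions can have fewer, wider vessels. Build the figure so that reviewers see both quantities.

1. For each volunteer, select normal-appearing white matter at about the same depth between cortex and ventricles as the lesions. In the general elderly population at 3 T, PS and vp both climb towards the ventricles, so location can contribute to an apparent lesion effect.
2. Plot PS in panel A and vp in panel B, joining each person's two tissues with a line. Check which way your lines run. Results differ between labs, and lesion vp can be the lower of the two in patients with small vessel disease.
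3. Fit PS ~ tissue + (1 | volunteer), where the last term gives each person their own baseline.
4. Fit PS ~ tissue + vp + (1 | volunteer). Keep the volunteer term, since losing the pairing can remove significance by itself.
5. Show both tissue differences with confidence intervals in panel C. If the size changes materially, say that the conclusion depends on adjustment.

Give the two estimates equal prominence. Adjustment could hide a real permeability increase by crediting it to vp, while a difference that remains could still reflect surface.

If the grant's hypothesis concerns the vessel wall itself, budget for a separate surface estimate, such as vessel architecture imaging. For the pilot figure, use the caption "Contrast leakage per tissue volume and plasma volume in ageing white matter."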